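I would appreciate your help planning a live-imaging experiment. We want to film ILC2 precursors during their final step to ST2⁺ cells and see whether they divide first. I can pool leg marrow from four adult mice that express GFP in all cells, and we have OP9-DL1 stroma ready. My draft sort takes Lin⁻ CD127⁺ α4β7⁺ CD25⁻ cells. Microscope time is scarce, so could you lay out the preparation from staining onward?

The biggest change is to collect cells regardless of α4β7. It is bright on uncommitted ILC progenitors (ILCPs) but wanes as IL17RB emerges. With your draft, you would film earlier stages and send most late precursors to waste.

1. Leave the GFP channel free when designing the panel, and prepare fluorescence-minus-one controls.
2. Gate live singlets and remove cells bearing CD3ε, CD4, CD5, CD8α, CD11b, CD11c, CD19, NK1.1, Gr-1, B220 or Ter119.
3. Take the CD127⁺ CD135⁻ fraction, recording α4β7 and CD25 for reference only.
4. Choose ST2⁻ IL18Rα⁺ cells. Committed precursors still carry IL18Rα, which goes away only after ST2 arrives. Your CD25 exclusion would admit roughly one ILC2 in twenty, and those cells have already made the transition you hope to film.
5. Display PD-1 against IL17RB and collect PD-1⁻ IL17RB⁺ cells. Double-positive cells are early committed precursors, and PD-1⁺ IL17RB⁻ cells are ILCPs. Use ILCPs as your positive reference for PD-1 and IL18Rα, and ILC2s for ST2 and IL17RB.
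6. Overlay α4β7 across the three fractions, expecting it to be high on ILCPs and low on your targets. Backgate before adding any further restriction.
7. Fix a separate aliquot and confirm that the targets lack T-bet and RORγt. GATA3 cannot settle their stage, as it is already high in ILCPs and dips somewhat in late precursors.
8. Before booking the microscope, grow a pilot sort on OP9-DL1 with IL-7 at 20 ng/ml and SCF at 50 ng/ml. Most progeny should be CD25⁺ ICOS-high ILC2s on day five.

The proposed order of stages has a narrow evidence base, and a successful bulk culture does not show that every founder was committed. You would need clonal assays to make that claim.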